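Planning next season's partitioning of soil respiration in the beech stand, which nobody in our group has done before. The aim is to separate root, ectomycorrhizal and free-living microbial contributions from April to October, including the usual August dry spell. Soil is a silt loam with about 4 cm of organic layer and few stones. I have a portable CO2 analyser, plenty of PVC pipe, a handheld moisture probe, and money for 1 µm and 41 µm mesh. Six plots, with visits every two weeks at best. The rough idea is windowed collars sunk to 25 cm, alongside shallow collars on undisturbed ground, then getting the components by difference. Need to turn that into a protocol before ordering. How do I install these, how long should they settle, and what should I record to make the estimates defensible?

Install this autumn if you can, allowing about six months for the flush from severed roots to subside. If you must wait until spring, allow at least two to three months and treat early readings as provisional.

In each plot, place two sets of shallow, 41 µm and 1 µm collars, giving 36 in all, at similar distances from trees. Match the diameter to your chamber. Cut four large windows reaching up into the organic layer, where many hyphae grow, and seal the mesh on with silicone. In moist soil, cut an intact core with a sharpened pipe, transfer it to the collar, and pack outside gaps firmly. Cover the base with matching mesh to stop roots entering from below, and check that it drains. Seat shallow collars only 1 to 2 cm deep, pegged down, to spare surface roots.

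Measure every position before installation to capture existing differences. Afterwards, take 90 to 120 second readings fortnightly, between about 09:00 and 13:00, rotating plot order and avoiding the day after heavy rain. Record headspace height, temperature at 5 cm and moisture for every collar, and keep litter equal.

Roots are shallow minus 41 µm, ectomycorrhizal hyphae are 41 µm minus 1 µm, and free-living microbes are the 1 µm flux. Calculate these per plot, so n is six. The root term includes mycorrhizal tips and rhizosphere microbes.

Your main bias will be that root-free collars stay wetter, especially in August, inflating the microbial share and shrinking the root share. Fit temperature and moisture responses for each treatment, adjust to undisturbed conditions, and report both versions. Spare collars let you probe moisture without perforating the measured ones, and a temperature logger improves seasonal totals.

In October, check the cores for live roots and compare hyphal growth using sand ingrowth bags buried in the spares. If the two meshes don't differ, report only root versus root-free respiration.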